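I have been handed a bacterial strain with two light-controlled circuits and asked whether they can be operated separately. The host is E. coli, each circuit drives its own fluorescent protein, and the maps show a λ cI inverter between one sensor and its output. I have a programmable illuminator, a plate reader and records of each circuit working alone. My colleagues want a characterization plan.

My first instinct is to look for a dip in one reporter when the other comes on and takes up ribosomes. But an inverter is busiest making repressor when its output is off, and that cI can lower a neighbor with no designed target. My apparent resting control could be the suppressed sample.

So I will start by tabulating every intermediate regulator under each light combination, provisionally expecting less partner expression wherever cI is high. I will also check for a second cI inverter. Two would feed one pool, and strong expression of either output would need both inducing lights.

Next I will measure both reporters over a grid of both intensities, including zero. For pulses, average intensity is peak intensity times the fraction of time on. A bacteriophytochrome circuit can be half-maximal at around 1–2 µW/cm² and may respond to strong blue, so I need dim settings too.

With P as the partner's background-corrected fluorescence per OD, I will hold its light at a setting that permits expression and calculate R = P(inverter output on) / P(inverter output off). Above one suggests repressor-associated suppression, and below one suggests output burden. Near one could be independence or cancellation.

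Then comes the essential comparison, the same sensor without its inverter. If the dependence vanishes, the inverter is implicated. Removing it reverses the light response and can cut maximal output about sevenfold, so burden will not be matched.

Two unproven checks could go further. Deleting only the inverter's reporter should preserve suppression and remove reporter burden. A DNA-binding-defective cI would test whether binding is required, since indirect physiological effects are also possible.

The evidence is from one strain, some pairings show no disturbance, and costly outputs may dominate. I will measure our own effect size and, if it matters, move to a tested pairing with an inverter-free red circuit.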